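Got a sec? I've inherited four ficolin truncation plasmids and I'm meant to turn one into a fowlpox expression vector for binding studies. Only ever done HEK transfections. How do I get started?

Start by sequencing all four plasmids and testing them in your usual HEK system, if they have mammalian promoters. You want a signal peptide and an intact fibrinogen-like domain, which binds ligand. Strong binding usually also needs the collagen region and N-terminal cysteines for oligomerisation.

Add 50 µg/ml ascorbate to support collagen folding, harvest at 48 to 72 hours, and run reducing and non-reducing blots. Test binding to acetylated BSA with 2 to 5 mM calcium, using plain BSA as a control. If you only need protein, ask whether HEK material would do, as it could save you two to three months.

For fowlpox, arrange GM approval and get parental virus (such as FP9), a matching transfer plasmid with a fluorescent marker, and primary chick embryo fibroblasts. It won't propagate in HEK cells.

- Clone your best coding sequence and a backup (ideally one with less collagen that still binds) behind a poxvirus early/late promoter, since CMV won't work in the virus. Leave out introns and silently remove any early transcription termination motifs.
- Infect fibroblasts at an MOI of about 0.1, then transfect two hours later with 2 µg plasmid per well of a six-well plate. Include a virus-only control.
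- Check secretion in a parallel well infected at an MOI of 3 to 5, since HEK results may not carry over. Even this may overestimate a collagen-containing protein's yield from the finished virus, so take both constructs forward.
- Harvest the recombination well after three to five days, freeze and thaw three times, and plate dilutions under agarose.
- Pick fluorescent plaques after four to six days. Repeat for three to five rounds, until PCR shows the insert and no parental virus.
- Expand two independent clones of each, sequence the inserts, titre them, and compare secretion and binding before choosing.

Collect protein in serum-free medium, because serum contains its own ficolins. It also helps to practise a plaque assay on the parental virus while you clone, ideally with someone who knows fowlpox, as keeping monolayers healthy that long takes practice.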